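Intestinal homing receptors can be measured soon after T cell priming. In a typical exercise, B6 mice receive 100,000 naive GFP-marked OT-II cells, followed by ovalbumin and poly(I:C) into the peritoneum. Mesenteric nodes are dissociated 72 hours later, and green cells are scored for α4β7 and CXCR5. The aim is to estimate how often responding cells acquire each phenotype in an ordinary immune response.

A transfer this large exaggerates early gut homing. Although competition for priming predicts less α4β7, inputs of 50,000–200,000 yield a greater positive fraction on day 3 than 5,000 do. The fractions converge by day 5, while CXCR5+ frequency and relative egress are not detectably affected. Therefore, test 5,000, 50,000 and 200,000 cells under one immunization, sampling nodes on both days. Estimate the bias as the high-dose percentage minus the low-dose percentage, and select the lowest input giving sufficient events. Evidence is limited to this system, so retitrate for others.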